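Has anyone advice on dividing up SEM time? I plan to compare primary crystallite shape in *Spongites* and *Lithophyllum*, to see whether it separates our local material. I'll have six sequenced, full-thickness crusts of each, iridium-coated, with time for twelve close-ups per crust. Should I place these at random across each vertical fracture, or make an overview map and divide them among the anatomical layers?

Random placement weights each region by its area. That is useful for estimating an average, but a diagnostic shape may be clear only in a thin layer. Random fields can miss that layer altogether, and pooling them lets differences in tissue proportions pass for differences between taxa.

In a thick *Lithophyllum* crust, most would fall in the perithallus, where primary crystallites can resemble irregular granules even though the plant has rhomboidal plates. You might call both genera granular and discard a useful character. Findings from other labs are mixed, and whether *Spongites* varies in this way is something to test.

Make the map, and base your *Lithophyllum* score on the hypothallus, where its plates tend to be best defined. Use the basal cells, or the prostrate filaments of a secondary hypothallus covering an old conceptacle. You could spend six images there, three in the perithallus, and three on the epithallial and meristem side walls that published schemes use. Always read the outermost wall layer between filaments face-on, because plates on edge look like rods.

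If the pattern holds, your *Lithophyllum* should show hypothallial rhomboids about 0.3–0.4 µm across, with rougher shapes above. Sample *Spongites* identically, without assuming that its hypothallus lacks rhomboids, and compare the genera only within matching tissues.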